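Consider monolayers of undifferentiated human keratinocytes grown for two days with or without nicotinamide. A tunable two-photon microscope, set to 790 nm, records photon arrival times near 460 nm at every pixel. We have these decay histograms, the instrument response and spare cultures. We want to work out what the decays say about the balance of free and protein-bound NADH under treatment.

Begin with what emits. A pixel contains free NADH with amplitude F, bound NADH with amplitude B, and keratin with amplitude K. Keratin shares NADH's emission band and overlaps mitochondria, so neither filters nor masks reliably exclude it. The signals add:

I(t) = F exp(−t/τF) + B exp(−t/τB) + K exp(−t/τK).

Because τK, about 1.5 ns, lies within the range for bound NADH, the last two terms merge. Fitting a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response, therefore works well but returns a₁ ≈ F and a₂ ≈ B + K. A third exponential is unlikely to separate them. Defining k = K/(B + K) gives

a₁/a₂ ≈ (1 − k)F/B.

If keratin supplied half the slow amplitude, the ratio would be halved. The actual k is unknown, and the procedure follows from that.

First, make k small. Excitation is the strongest lever, because keratin's share grows sharply from about 780 nm. Reacquire at 720–750 nm, collecting at 450–470 nm.

Second, locate that growth on your instrument. Measure NADH, keratin and their mixture from 725 to 810 nm, then keratinocytes and keratin-free fibroblasts. A lifetime climbing toward 1.5 ns in keratinocytes but not fibroblasts implicates keratin. Fix one wavelength below the climb.

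Third, fit as above and compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This is more repeatable than the separate components, although K remains inside it. Report a₁/a₂ only as an apparent ratio.

Fourth, since changing K mimics changing B, immunoblot for keratin with and without nicotinamide. If feasible, silence keratin 5 or 14 beside a non-targeting control. A shorter τm suggests residual interference.

Silencing may itself alter metabolism, pH or viscosity, so it cannot solve for k. Support for this reasoning comes mostly from solutions and monolayers, so repeat the checks in other preparations.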